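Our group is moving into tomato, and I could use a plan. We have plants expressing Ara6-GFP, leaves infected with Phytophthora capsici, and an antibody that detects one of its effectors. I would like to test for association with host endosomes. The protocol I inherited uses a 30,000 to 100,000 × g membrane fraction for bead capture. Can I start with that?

Start instead with what sediments at 30,000 × g after debris removal. Your inherited cut excludes larger endosomes, which probably carry most of the recoverable effector. It may still look convincing on a crude blot, since pathogen vesicles can contribute effector.

Resuspend the slower pellet without detergent and immunopurify with anti-GFP beads. Tomato is an extrapolation from limited evidence in another host, so capture your usual fraction separately too. Using equal starting tissue, continue with whichever eluate performs better for total effector and effector divided by recovered Ara6.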